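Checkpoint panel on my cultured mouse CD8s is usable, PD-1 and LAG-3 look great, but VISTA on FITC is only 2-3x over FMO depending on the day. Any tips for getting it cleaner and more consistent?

Move VISTA to PE, or APC if PE is taken. FITC is fairly dim and sits where cultured T cell blasts autofluoresce, so it's a poor match for a modestly expressed marker. If both channels are occupied, give FITC to something abundant such as CD8. Titrate the new antibody on your cultured cells, stain a fixed cell number for 30 minutes on ice with Fc block, and gate on live singlets of similar size.

Some of the dimness and daily variation may be real, because mouse CD8s can lose surface VISTA within a day of a routine split. Try reseeding at 3 million per mL or more, feeding by partial medium exchange. Stain on the same day after activation, at the same density and the same interval after feeding. The threshold is approximate, but comparing a dense well with one split the day before will show whether density matters in your cultures.

Include splenocytes from one frozen batch in each run, with fixed cytometer settings. Their myeloid cells make a good positive control: if they hold steady while your CD8s wander, look to the cultures. Track median fluorescence minus FMO too, since a ratio swings with small changes in background.

If PE is still marginal, try another clone or a biotinylated primary with streptavidin-PE. A small shift even in dense cultures may simply be all these cells have, and knockout cells, if you can borrow some, will establish that it's specific in a way an FMO can't.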